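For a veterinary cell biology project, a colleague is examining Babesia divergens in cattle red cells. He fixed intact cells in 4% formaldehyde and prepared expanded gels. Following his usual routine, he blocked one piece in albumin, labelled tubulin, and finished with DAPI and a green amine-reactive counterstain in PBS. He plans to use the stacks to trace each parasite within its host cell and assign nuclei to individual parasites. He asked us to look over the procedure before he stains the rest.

The albumin was in his blocking step but absent from his dye solution. In expanded Plasmodium falciparum blood stages, DyLight 488 NHS ester in plain PBS highlights protein-rich organelles even after blocking. Diluted in 3% BSA, it traces the red cell membrane, parasite plasma membrane and nuclear envelope. Omitting a competing protein is chemically reasonable, but it may cost him the edges he wants to draw.

Support for this effect is limited to one dye in P. falciparum, so Babesia needs its own pilot:

1. Take two unstained pieces of one anchored, denatured and expanded gel, and return them to PBS.
2. Block both for 30 minutes in 3% BSA, apply the tubulin primary and wash.
3. Prepare 10 µg/mL DyLight 488 NHS ester with secondary antibody and DAPI, using 3% BSA/PBS for one piece and plain PBS for the other.
4. Shake gently for 2.5 hours at room temperature, protected from light.
5. Give three 10-minute washes in PBS with Tween-20, then re-expand in water.
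6. Take Airyscan or equivalent stacks at 0.2–0.3 µm intervals, recording the diluent for each.
7. Examine individual slices for a host outline, parasite edges and a ring around each nucleus. Edge contrast decides the matter, however bright either piece looks.
8. If the rings appear, subtract the NHS channel from DAPI and generate surfaces with an automatic threshold. Compare these with the raw DAPI for fused, fragmented or hollowed nuclei.

He should move the batch to BSA only if the pilot shows clear boundaries. Even then, the mechanism is unknown, so the signal cannot be described as lipid-specific. Subtraction has been shown only for nuclei in segmented P. falciparum schizonts, and automated tracing of whole parasites would need further validation. If he also wants dense organelles, he should reserve a separate piece for plain PBS.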